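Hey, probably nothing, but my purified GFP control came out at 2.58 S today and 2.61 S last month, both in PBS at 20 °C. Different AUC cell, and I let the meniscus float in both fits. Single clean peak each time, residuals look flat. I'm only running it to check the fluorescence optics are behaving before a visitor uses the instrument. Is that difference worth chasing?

No, that isn't worth chasing. A difference of 0.03 S is about 1%, which is ordinary scatter for runs a month apart in different cells, and both values are where monomeric GFP should be. Floating the meniscus can account for a shift that size, as can half a degree in rotor temperature.

A single clean peak with flat residuals is just what you want from this check. If the signal and noise are also similar to last month's at comparable concentration and gain, the optics are ready for your visitor.

Log both values with the gain and focus settings, and leave the visitor some of the GFP as a known control.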